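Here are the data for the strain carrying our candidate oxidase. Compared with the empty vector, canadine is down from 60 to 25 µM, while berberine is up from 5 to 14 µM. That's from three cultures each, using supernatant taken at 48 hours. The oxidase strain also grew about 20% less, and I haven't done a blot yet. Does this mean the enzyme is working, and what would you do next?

Probably, yes. Nearly three times as much berberine from less biomass is encouraging, provided the three cultures agree. However, you lost 35 µM canadine and gained only 9 µM berberine, so I'd find the other 26 µM before quoting a conversion.

There are three likely explanations, in this order:

1. It is in the cells. Berberine is a permanent cation that cells can retain, and canadine partitioning shifts with pH. Extract the pellets twice with methanol containing 0.1% formic acid, add pellet and supernatant amounts per mL of culture, and compare the final culture pH.
2. Oxidation is stopping partway. Look by LC-MS for an intermediate at m/z 338, alongside canadine at 340 and berberine at 336. If warming cell-free supernatant in air produces more berberine than the canadine it consumes, an intermediate is likely, and better aeration or a finishing incubation should help.
3. Canadine is going to side products or, if the strain makes its own, less is being made. Look for new peaks and normalize to OD. Weaker or later induction should help if expression is a burden.

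Start with the pellets, since that takes an afternoon if you kept them.

The decisive test of the enzyme is a short assay at matched cell density. Resuspend washed cells in buffer near pH 7 with 50 µM canadine, and extract whole suspensions at 0, 2, 6 and 24 hours. Run the candidate, empty vector, boiled candidate cells and buffer alone in triplicate. Faster berberine formation with the candidate is good evidence, and an inactive mutant would rule out extra oxidation caused by expression stress. If the result is marginal, repeat with lysate, retaining the membranes, to remove uptake as a limitation.

The blot can wait unless activity is weak, as it only shows that protein is present. Keep extracts cold and dark, and check your canadine stock for berberine, because it oxidizes on its own.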